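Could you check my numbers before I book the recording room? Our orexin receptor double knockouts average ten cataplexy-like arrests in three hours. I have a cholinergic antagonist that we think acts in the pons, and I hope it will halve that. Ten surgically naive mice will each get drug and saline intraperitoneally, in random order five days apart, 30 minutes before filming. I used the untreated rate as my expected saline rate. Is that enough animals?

Yes, your assumption is reasonable. Control arrests can nearly vanish when mice carry pontine cannulas and are infused shortly before recording, but you are dosing intraperitoneally, and saline by that route leaves counts near baseline. Keep ten as your expected count, m. For 80% power at two-sided 5%, n = 7.85 × [1/m + 1/(Rm)] / (ln R)², which gives about five mice for a rate ratio R of 0.5. Ten provides some margin for session variability. Confirm that by negative binomial simulation from your baseline recordings, then run the crossover as planned.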